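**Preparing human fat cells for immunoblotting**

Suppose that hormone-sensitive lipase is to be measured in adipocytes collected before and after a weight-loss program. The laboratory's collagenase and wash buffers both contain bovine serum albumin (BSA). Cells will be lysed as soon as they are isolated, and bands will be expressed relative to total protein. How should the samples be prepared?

Remove BSA from both recipes. Once added, it can outlast three additional washes, and protein assays and stains register it as though it came from the cells. A lane may therefore look normal while holding too little cellular protein, which lowers the normalized lipase signal. With certain antibodies, a spurious band also appears around 60 kDa. Isolation without BSA eliminates both errors and seems not to reduce yield, although evidence on yield is limited. Digest and wash in BSA-free buffers, and confirm on the first attempt that enough intact cells are recovered.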